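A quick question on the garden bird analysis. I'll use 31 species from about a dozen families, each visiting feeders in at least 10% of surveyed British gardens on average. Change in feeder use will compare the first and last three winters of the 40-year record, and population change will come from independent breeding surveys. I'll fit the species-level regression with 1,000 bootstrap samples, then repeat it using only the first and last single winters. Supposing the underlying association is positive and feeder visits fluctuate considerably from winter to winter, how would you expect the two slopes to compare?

Taking population change as the response and change in feeder use as the predictor, my first expectation is that both slopes will be positive, with the single-winter one shallower. One winter is a noisy measure of a species' habits, since a cold spell or a poor seed crop brings some birds into gardens far more than others. Noise in a predictor spreads the points sideways without any matching change in the response, which flattens the line. Averaging three winters cuts that error variance to about a third if winters are roughly independent. As a rough illustration, if single-winter error variance equalled the real variance among species, you would recover about half the true slope with single winters and three quarters with the averages.

Could relatedness upset that? With 31 species in a dozen families, the finches or tits may resemble one another in both variables, so you may have fewer independent points than the bootstrap assumes. That could make the intervals somewhat narrow, or let one family strengthen the apparent association. But both regressions use the same species and the same population trends, so any family pattern is present in both, and extra winter noise dilutes it along with the rest of the signal. It gives me no reason to expect the order to reverse.

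So I'd stay with a steeper positive slope from the three-winter averages and one closer to zero from single winters, probably with a weaker correlation too. The particular winters at either end could buck that by chance, and bootstrapping won't undo the flattening, because it resamples the same noisy values. I'd use the three-winter fit as the main estimate and treat a shallower single-winter slope as the expected cost of noisier measurement.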